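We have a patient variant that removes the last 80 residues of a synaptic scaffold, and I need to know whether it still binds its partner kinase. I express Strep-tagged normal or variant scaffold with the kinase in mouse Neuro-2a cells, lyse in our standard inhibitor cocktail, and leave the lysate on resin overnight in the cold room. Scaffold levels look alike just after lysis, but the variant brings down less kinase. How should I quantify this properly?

A pull-down band reflects how much bait survived as well as how well it bound. Your matching inputs describe only the start of the night. Standard cocktails barely inhibit proteasomes, so the shortened scaffold could be selectively degraded afterward, even in the cold. No normalization will repair a sample whose bait is mostly gone.

Repeat with your cocktail plus fresh 20 µg/mL MG-132 in normal, variant and control lysates, maintaining that concentration whenever you dilute. Evidence for this remedy comes from a single unrelated truncation, so begin with a DMSO comparison. Take resin and liquid together at the beginning and end, and probe for the Strep tag and kinase. Divide each final signal by its starting value. If any falls well below one with MG-132, shorten the incubation or change the inhibitors. Rescue would not prove proteasome involvement, because the drug also inhibits calpains and some cathepsins.

Once everything survives, calculate bound kinase over input kinase, since the scaffolds may affect its abundance differently. Subtract the kinase-only control ratio and compare at matched scaffold recovery.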